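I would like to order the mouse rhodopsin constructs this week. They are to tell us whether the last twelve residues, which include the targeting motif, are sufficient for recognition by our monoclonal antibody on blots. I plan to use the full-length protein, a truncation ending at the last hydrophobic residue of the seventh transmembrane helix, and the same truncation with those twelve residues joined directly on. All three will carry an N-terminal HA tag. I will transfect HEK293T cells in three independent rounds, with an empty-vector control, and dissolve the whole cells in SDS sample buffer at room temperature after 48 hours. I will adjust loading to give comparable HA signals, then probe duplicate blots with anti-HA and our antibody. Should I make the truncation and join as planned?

Cutting at the end of the seventh helix removes the short eighth helix and the palmitoylation sites along with the rest of the tail, so both of your shortened proteins may fold poorly and stay in the endoplasmic reticulum. Adding back the targeting motif may well fail to correct that. But you are dissolving whole cells in SDS, so the protein reaches the gel wherever it was, and adjusting the loading covers a lower yield. Avoiding boiling also limits rhodopsin's tendency to aggregate.

Would the twelve residues be too close to the helix for the antibody to reach? In an intact membrane they might be, but on a blot the bilayer is gone and the protein is largely unfolded. They also remain at the very end of the chain, with the free carboxyl group that some antibodies against tails require. A linker would add foreign sequence for little likely gain, while keeping more native tail would weaken your claim about those twelve residues.

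The HA tag is at the opposite end, so it cannot cap that site. It does sit near the glycosylation sites, and processing in the secretory pathway may differ among the constructs, changing the band patterns or making HA an imperfect measure of amount. That would matter for comparing affinities, but you need only distinguish clear binding from its absence. Your empty-vector lane will identify any bands belonging to the cells themselves.

The comparison is also well controlled, because the two short constructs differ only by the residues in question. If the antibody sees the full-length and joined proteins but misses a truncation that anti-HA plainly detects, those residues are sufficient to confer recognition in this setting. A negative result with the join would be less decisive, since the epitope might extend further upstream or be locally masked, but I see little reason to expect masking on a blot.

So yes, I am fairly confident these constructs will answer your question. Order the truncation and the direct join as planned.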